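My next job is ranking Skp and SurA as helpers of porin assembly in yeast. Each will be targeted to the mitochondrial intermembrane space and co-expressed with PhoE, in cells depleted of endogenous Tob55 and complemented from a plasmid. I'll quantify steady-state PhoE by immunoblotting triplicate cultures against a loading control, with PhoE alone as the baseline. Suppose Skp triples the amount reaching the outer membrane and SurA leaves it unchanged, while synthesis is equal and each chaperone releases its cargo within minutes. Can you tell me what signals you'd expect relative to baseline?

Your blot counts all the PhoE in the sample, so the question is how closely that total follows the membrane pool. With equal synthesis, extra insertion raises the total by rescuing molecules that would otherwise be degraded, which is the likely fate of unassembled porin in the intermembrane space.

Skp could also raise the signal simply by sheltering uninserted PhoE. The size of that pool depends on how long each molecule stays there, however. You specify release within minutes, whereas an inserted barrel should persist for hours, being lost largely through growth. As a rough illustration, five minutes on Skp against three hours in the membrane gives a bound pool of about 3% of the inserted pool at equal flux. Even if several times more PhoE passed through Skp than was inserted, the contribution would be modest. Mimicking a threefold increase would require prolonged holding or stable accumulation after release, and nothing you describe suggests either. The same reasoning applies to SurA.

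A large, stable pool of uninserted PhoE in the baseline cells could instead compress the difference. If it made up half the baseline signal and stayed constant, tripling insertion would only double the total. That would require substantial persistent aggregates, which I wouldn't assume, although a membrane extraction or folding assay would reveal them. Your Tob55 background is shared across the comparison, so its effect is already included in the insertion changes you specify.

I would expect a normalised PhoE signal of about three times baseline with Skp and about the same as baseline with SurA, provided the blot is in its linear range. That would correctly rank Skp as the better helper of PhoE assembly in this system.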